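What if the thing you are measuring comes loose? Microbiologists timing the bursting of bulges on antibiotic-treated bacteria face this when flowing liquid detaches some bulges. These stop growing and linger, which probably helps explain why a treatment delivered by flow can look more protective than it is.

Biochemists face it with enzymes fastened to mineral particles. After weak crosslinking, the enzyme withstands normal rinsing but escapes into a releasing solution, and the lost activity resembles damage. Both groups need to count departure as an outcome in its own right.

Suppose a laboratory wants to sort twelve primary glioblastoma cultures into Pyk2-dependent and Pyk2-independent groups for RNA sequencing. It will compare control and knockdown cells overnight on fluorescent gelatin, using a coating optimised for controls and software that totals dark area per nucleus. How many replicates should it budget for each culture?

That calculation assumes that another attached material, the gelatin, stays anchored. Cells tug on it much as flow tugs on a bulge, and the software would record its departure as digestion. A dependent culture could then be sequenced with the independent group. Replication would only make the wrong assignment more confident.

Pyk2 knockdown makes some primary glioblastoma cultures tear gelatin that holds under their controls, probably by increasing tension. Before fixing replicate numbers, therefore, pilot both conditions in every culture. Have a blinded observer outline sharp gaps beside bright, bunched gelatin, and remove those regions before estimating background or thresholding. Record torn area and excluded cells separately, and leave a culture unclassified if tears and digestion cannot be distinguished. Base the replicate number on how the remaining digestion scores vary between independent experiments.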